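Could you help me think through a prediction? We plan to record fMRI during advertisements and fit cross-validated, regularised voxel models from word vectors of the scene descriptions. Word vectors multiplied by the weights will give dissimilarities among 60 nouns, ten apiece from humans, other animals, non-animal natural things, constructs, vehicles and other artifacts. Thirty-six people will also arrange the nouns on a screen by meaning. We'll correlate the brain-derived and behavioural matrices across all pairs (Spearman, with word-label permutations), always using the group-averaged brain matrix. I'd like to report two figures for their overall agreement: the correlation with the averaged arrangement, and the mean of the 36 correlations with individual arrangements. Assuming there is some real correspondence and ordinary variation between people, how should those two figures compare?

Each person's arrangement can be treated as a shared structure plus individual variation, including the compromises needed to fit 60 nouns onto a flat screen. Averaging 36 arrangements preserves the shared part and cuts the independent variance about 36-fold. The brain matrix is identical in both calculations, so its noise affects both alike. The covariance with it stays about the same, while the behavioural variance in the denominator shrinks.

For equally scaled matrices and Pearson correlation, the mean individual correlation equals the correlation with the average multiplied by the square root of [c + (1 − c)/36], where c is the mean correlation between people. Spearman correlation should follow this approximately. Reversing the order would take something unusual, such as a few atypical arrangements dominating the average through their scale, which ordinary variation is unlikely to produce.

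One concern is that the animate versus inanimate split could supply much of the agreement. That is plausible, since 800 of the 1,770 pairs cross that boundary. It would limit claims about finer semantic structure, but it does not alter this comparison, because averaging strengthens a shared coarse split just as it does shared detail. It would erase the gap only if people's arrangements were nearly identical. Similarly, the brain-derived matrix inherits structure from the word vectors, which matters when attributing the agreement to the brain but applies to both figures.

The correlation with the averaged arrangement should therefore be the higher one. With between-person correlations of roughly 0.3 to 0.5, it would be about 1.4 to 1.8 times the mean individual correlation, so 0.40 for the average would accompany roughly 0.23 to 0.29 for individuals. Both are worth reporting, the first as agreement with the consensus and the second as agreement with a typical person. The gap is an expected result of averaging, and the two figures are not independent confirmations.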